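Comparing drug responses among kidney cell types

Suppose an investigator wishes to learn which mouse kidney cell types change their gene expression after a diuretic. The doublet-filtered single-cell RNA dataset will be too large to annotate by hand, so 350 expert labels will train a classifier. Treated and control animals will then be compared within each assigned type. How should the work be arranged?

Each type's expression profile is pooled from cells the classifier assigns to it, so misclassification carries into the drug comparison. The choice of training cells therefore matters. Selecting at the 75th percentile of uncertainty, though it seems a safeguard against doublets, consistently classifies worse than random sampling.

Starting from markers and then labeling the most uncertain cells consistently classifies better than random sampling. With doublets removed separately, label 20 top marker expressers, rotating among types. Fit a random forest, label its 10 highest-entropy cells, and repeat to 350. Then assign types and compare treatments.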